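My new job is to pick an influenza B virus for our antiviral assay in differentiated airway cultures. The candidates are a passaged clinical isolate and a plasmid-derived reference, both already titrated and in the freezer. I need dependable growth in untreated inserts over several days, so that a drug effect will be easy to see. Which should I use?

The natural first move is to try both at an MOI of 0.01 and keep the winner. Yet in human nasal cultures, a passaged influenza A isolate can lose to a rescued virus at 0.01 and 0.1 and tie at 0.001. My influenza B ranking might shift too. I'll use all three doses, three inserts apiece, and judge primarily at 0.001. If the isolate loses only above that, I'll compare it with an independent, sequence-matched preparation at 0.001 and the losing dose before rejecting either the strain or our batch.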